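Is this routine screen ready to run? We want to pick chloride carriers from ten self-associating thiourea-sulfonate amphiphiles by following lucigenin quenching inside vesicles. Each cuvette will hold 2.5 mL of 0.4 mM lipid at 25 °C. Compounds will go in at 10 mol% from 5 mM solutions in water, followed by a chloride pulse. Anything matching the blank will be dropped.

You would be rejecting aggregate-forming molecules after trying a single formulation. What such molecules do on dilution can depend on the solution they came from, so your water stocks might make real carriers look like blanks.

That can happen to urea-carboxylate salts in chloride-electrode assays, where DMSO stocks reveal activity that plain water misses. For your compounds and dye it is only a suspicion. Reports from different labs disagree, and mostly aqueous stocks can work in pH-gradient assays, with no known explanation for the difference.

Before starting, compare a few compounds from water, 95:5 water/ethanol and neat DMSO, all at 5 mM, on one vesicle batch. Add 20 µL directly and subtract each solvent's blank. Unless that comparison favours another solvent, screen from DMSO, noting solvent and stock concentration throughout. Retest aqueous negatives from DMSO, including at higher doses, before dropping them.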